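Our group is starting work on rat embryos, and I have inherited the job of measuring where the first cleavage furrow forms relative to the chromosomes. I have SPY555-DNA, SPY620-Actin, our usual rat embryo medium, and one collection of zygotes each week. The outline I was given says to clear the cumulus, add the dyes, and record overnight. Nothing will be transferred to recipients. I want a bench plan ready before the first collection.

The outline leaves the zona pellucida on, and that is the choice I most need to test. Small dyes ought to cross it easily, but mouse zygotes reportedly label far more strongly after its removal. That is a qualitative observation from a single laboratory, and the acid itself might be responsible. I cannot assume it holds in rats. Still, I would sooner test it than risk disturbing mitosis with extra dye or light.

I will borrow the mouse working values, substituting our medium for KSOM.

1. I will divide cumulus-free siblings into intact and zona-free groups, reserving some of each to remain unstained.
2. For removal, I will place a few in acid Tyrode's, watch without interruption, and collect them as soon as the coat dissolves.
3. I will wash them at once through several drops of medium, pipetting softly because they will be sticky and fragile.
4. I will stain both groups in parallel in 500 µL medium with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours at 37°C in humidified 5% CO₂. I will leave off the oil, which reportedly makes labeling more consistent.
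5. I will wash them into medium with each dye at 1:1,500, load the chamber in that medium, and only then add oil.
6. I will set a shared exposure on the brighter group, allowing headroom for chromosome condensation. For each channel, gain = (zona-free intensity − background) / (intact intensity − background).
7. I will compare mitotic timing and cleavage across groups. Trouble in unstained stripped embryos would point to the removal, while trouble confined to stained ones would point to dye or light.

If removal helps and division stays normal, I will adopt it and fix my recording exposure on embryos prepared that way. Settings taken from intact ones could saturate the very structures I need to locate.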